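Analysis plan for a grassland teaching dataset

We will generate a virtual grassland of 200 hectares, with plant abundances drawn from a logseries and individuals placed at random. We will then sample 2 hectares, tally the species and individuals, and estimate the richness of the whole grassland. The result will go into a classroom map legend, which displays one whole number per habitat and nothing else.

We will use the ordinary logseries estimate. Trouble arises when Fisher's variance supplies an interval for a total projected from 1% of a rich region, since the real standard error is then about three to five times larger. Our legend takes a single number, so no variance enters the work. The point estimate itself is sound under the logseries, which holds here by construction.

From s species and n individuals, we will solve s = α ln(1 + n/α) and set ω = 2α/n. We will then evaluate S = α ln(1 + 200/ω), round it and place it in the legend.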